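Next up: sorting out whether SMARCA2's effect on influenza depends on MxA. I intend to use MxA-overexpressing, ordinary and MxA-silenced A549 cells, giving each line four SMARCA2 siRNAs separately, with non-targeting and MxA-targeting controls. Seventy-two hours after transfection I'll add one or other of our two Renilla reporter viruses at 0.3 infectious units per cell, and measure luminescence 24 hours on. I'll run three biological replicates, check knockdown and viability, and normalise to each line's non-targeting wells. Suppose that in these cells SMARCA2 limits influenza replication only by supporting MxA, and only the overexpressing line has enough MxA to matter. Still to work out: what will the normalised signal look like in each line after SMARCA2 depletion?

Let's draw the chain: SMARCA2 supports MxA, MxA suppresses viral replication, and replication produces Renilla light. In the overexpressing line, removing SMARCA2 weakens an active brake. In the ordinary and silenced lines, we have assumed there is no meaningful MxA brake to release. Each line's non-targeting wells are set to 1, so the overexpressing line's lower raw baseline disappears from the plot and we see only fold changes.

We should ask whether the reporters can feel that brake. Influenza strains differ in MxA sensitivity, so a relatively resistant reporter would show a smaller rescue. It would have to escape MxA almost completely to erase the pattern, and our MxA-targeting control measures the available range for each virus. Could infection or transfection instead induce enough MxA in ordinary A549 cells to matter? Our premise excludes that, and it is reasonable without added interferon, given influenza's suppression of the interferon response.

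We also have 96 hours of knockdown before reading, during which slower growth or off-target effects could lower the light output. Normalising to non-targeting wells would not remove that. But masking a severalfold rescue through cell loss would take damage obvious in the viability check, and four separate siRNAs are unlikely to share an off-target effect. Nothing here suggests that either will dominate.

So we expect SMARCA2 depletion to raise the normalised signal clearly above 1 in the MxA-overexpressing line and leave it near 1 in both the ordinary and MxA-silenced lines. The MxA siRNA should give the same pattern. The SMARCA2 rise should broadly follow knockdown efficiency and each reporter's MxA sensitivity, reaching at most roughly the effect of fully removing MxA. Its exact size cannot be predicted, and raw luminescence in the rescued wells may still be below that of the other two lines.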